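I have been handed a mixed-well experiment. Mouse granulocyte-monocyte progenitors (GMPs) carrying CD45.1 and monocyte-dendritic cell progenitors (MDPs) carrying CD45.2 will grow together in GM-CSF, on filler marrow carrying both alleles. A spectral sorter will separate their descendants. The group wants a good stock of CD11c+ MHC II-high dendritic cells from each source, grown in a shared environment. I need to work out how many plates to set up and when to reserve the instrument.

My first thought is one sort on day 7, but that would mostly give me MDP progeny. Their dendritic cells peak by about then, while those from GMPs peak after the second week. Sharing a well does not remove the lag, which seems intrinsic, and extra GM-CSF above roughly 10 ng/mL reportedly alters yield without altering timing. A compromise on day 10 would suit neither. I need duplicate plates and two sorts, with the later plates running for up to three weeks.

1. I will seed 500 of each progenitor with 50,000 filler cells per well in 24-well plates, and renew half the GM-CSF medium every three to four days.
2. I will run a pilot first, counting replicate wells on days 7, 14, 17 and 21. This schedule comes from a single laboratory, so I want to locate the peak in our medium.
3. For each donor, I will multiply live cells by that donor's fraction and by the dendritic cell fraction within it. I will choose dates by this number, because a shrinking culture can show a rising percentage.
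4. I will provisionally reserve day 7 for MDP progeny and day 18 for GMP progeny. A nearly empty GMP dendritic cell gate at the first sort will be no reason to discard the remaining plates.
5. I will harvest by gentle pipetting alone and sort live, single-allele, CD11c+ MHC II-high cells, leaving out macrophage-like cells and MHC II-intermediate precursors.
6. I will check CD32b, once I know our CD16/32 block does not hide it. The late GMP product should be mostly positive and the early MDP product mostly negative.

Only CD45 can tell me ancestry, since MDP-derived cells also express CD32b by day 21. I must also tell the group that the two stocks differ in age. To test the effect of origin, they will need both lineages collected on the same day.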